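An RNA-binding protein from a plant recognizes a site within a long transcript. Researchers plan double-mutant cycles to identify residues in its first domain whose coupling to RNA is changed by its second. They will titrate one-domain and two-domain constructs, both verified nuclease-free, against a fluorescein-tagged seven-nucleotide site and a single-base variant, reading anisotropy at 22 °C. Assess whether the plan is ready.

RNA degradation is the familiar hazard, but the preparations have been checked for nucleases. Less obvious is the reliance on one minimal, tagged excerpt of the real target. How two mutations interact depends on the complex containing them, so an effect assigned to one component may be conditional on another.

Here, changes attributed to the second domain might hold only for the labeled seven-nucleotide RNA, making a general claim of rewiring too strong. With peptide ligands, lengthening can remove strong couplings and make isolated and multidomain maps more similar, while leaving affinity almost unchanged. That has no established mechanism, so for RNA it justifies a check without predicting the direction.

The plan needs a second RNA, extended with the transcript's own flanking sequence. Comparing wild-type affinities will not suffice. The researchers should repeat complete cycles in both constructs, with the same base change, for all residues to be interpreted and some near-zero controls. They should then compare the between-construct differences across RNAs, with propagated errors. If only the short RNA can be run, its length and label belong in the conclusion, and residue-level claims of rewiring should be withheld.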